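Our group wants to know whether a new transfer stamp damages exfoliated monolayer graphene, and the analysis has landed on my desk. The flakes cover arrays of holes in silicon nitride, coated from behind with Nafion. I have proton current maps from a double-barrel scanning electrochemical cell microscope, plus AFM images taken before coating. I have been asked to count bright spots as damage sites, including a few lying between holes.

Before counting, I need to know which spots intact graphene could produce. Strain at wrinkles and rims appears to ease proton crossing. Even between holes, protons might cross into a wrinkle's cavity and reach Nafion along it, probably through water. A raw count could blame the stamp unfairly.

My AFM images cannot settle this, because coating adds wrinkles. I will request fresh height and adhesion maps extending to the holes beyond each current scan. Then I will align the maps and trace the ridge, if any, under each supported spot. The current feature should be about as wide as the meniscus, so I will match centre lines.

Spots on ridges leading to any hole go down as possible channel transport. Unconnected supported spots get investigated for leaks or damage. My threshold comes from flat supported graphene away from ridges and rims, using settled currents and checking that the barrel current shows similar wetting.

The evidence for sideways conduction is sparse and comes from boron nitride, so it remains a hypothesis for graphene. I will check for a Raman D peak before judging the stamp.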